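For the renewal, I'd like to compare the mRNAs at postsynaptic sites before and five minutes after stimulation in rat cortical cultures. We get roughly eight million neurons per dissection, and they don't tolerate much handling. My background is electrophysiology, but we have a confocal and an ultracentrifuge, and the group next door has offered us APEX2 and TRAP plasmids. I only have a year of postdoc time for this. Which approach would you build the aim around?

I'd build the aim around APEX2 RNA labeling, with smFISH for validation. The reaction takes a minute or less, which suits your time point, and the neurons stay attached until lysis. The main risk is low yield, so set a decision point at month four.

Fuse APEX2 to Homer1c or a PSD-95 intrabody, since overexpressing PSD-95 itself strengthens synapses. Deliver it by low-dose lentivirus with a synapsin promoter around DIV 7, and label at DIV 18 to 21. Preload 5 mM biotin-aniline for 30 minutes. The customary 0.5 mM biotin-phenol recovers less RNA, and raising that probe to 5 mM increases off-target capture. Time stimulation so that a 10 to 60 second pulse of 1 mM peroxide falls five minutes later, then quench and lyse in the dish. Use warm recording solution, because standard B27 contains catalase and other antioxidants.

Start with about two million neurons per sample. Each dissection then covers postsynaptic and cytosolic APEX2, each stimulated and mock treated, and four dissections give a reasonable dataset. The cytosolic reference helps separate local recruitment from cell-wide changes. Keep input RNA, use low-input libraries, and be prepared to pool preparations.

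In the pilot, confirm by confocal that biotinylation is concentrated in spines, since somatic enzyme could swamp your signal, and check whether stimulation moves the bait. Use qPCR to require recovery well above a no-peroxide control and enrichment of Camk2a and Shank1 over soma-restricted transcripts. The best conditions for neurons are uncertain, so compare 0.5 and 5 mM biotin-aniline, keep the higher dose if yield rises while enrichment holds, and use the shortest pulse that gives enough RNA. Your recordings can establish that transduced, probe-loaded neurons still respond normally.

If the pilot fails, fall back on smFISH for 10 to 20 candidates with a synaptic marker, which needs few cells and preserves the timing. Synaptosomes would use up your material, blur the time point and include presynaptic and glial RNA.

TRAP is the better choice if you really mean which messages get translated, although it lacks synaptic resolution by itself. That distinction matters for the renewal, because five minutes may change translation more than localization. I'd make the resting postsynaptic transcriptome the first deliverable, so the aim pays off even if redistribution is modest.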